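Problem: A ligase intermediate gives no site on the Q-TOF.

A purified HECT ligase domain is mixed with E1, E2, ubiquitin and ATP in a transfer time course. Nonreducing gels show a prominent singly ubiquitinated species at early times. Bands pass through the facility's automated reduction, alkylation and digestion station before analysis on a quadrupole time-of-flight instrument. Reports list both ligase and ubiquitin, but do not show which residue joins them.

Likely cause: The station's DTT step cleaves the catalytic thioester, and a default ubiquitin search considers only lysine. There is no need to abandon gels or change instruments yet. With ample conjugate, some cysteine-linked or serine-linked diglycine can outlast even boiling and overnight digestion.

Remedy:

1. Remove thiol reductants from every buffer and from the robot's program. TCEP is an alternative that preserves thioesters on gels. Disable iodoacetamide addition, which can create a false diglycine mass.
2. Generate a thioester reference from wild-type E2 and an oxyester reference from its active-site serine mutant. Give each E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C, pH 7.5. Withhold ATP from matched blanks.
3. Run the references boiled and unboiled to assess heat damage. Quench time points with little conjugate in SDS at room temperature.
4. Put the Coomassie-stained reference and ligase bands through the same program. Use overnight trypsin in 50 mM ammonium bicarbonate, followed by extraction in 50% acetonitrile with 5% formic acid.
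5. Set 114.0429 Da as variable on Cys, Ser, Thr and Lys. Build an inclusion list using m/z = (M + 114.0429 + 1.00728z)/z, where M is the unmodified peptide mass, and cover charges three and four.
6. Confirm precursor accuracy, fragments that exclude nearby serines, and absence from the blanks.

If the problem persists: Failed references point to the preparation. Successful references still leave room for loss from the ligase during hours at alkaline pH. Try a 3-hour digest with Arg-C Ultra and Lys-C at pH 5 and 37 °C, comparing it with trypsin on the references because its benefit for diglycine is unproven. Check also for an awkward peptide, further modifications or another linkage.

Limits: Evidence for survival rests on a single purified enzyme. Recovery is unknown, so do not convert peak areas into occupancy across the time course.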